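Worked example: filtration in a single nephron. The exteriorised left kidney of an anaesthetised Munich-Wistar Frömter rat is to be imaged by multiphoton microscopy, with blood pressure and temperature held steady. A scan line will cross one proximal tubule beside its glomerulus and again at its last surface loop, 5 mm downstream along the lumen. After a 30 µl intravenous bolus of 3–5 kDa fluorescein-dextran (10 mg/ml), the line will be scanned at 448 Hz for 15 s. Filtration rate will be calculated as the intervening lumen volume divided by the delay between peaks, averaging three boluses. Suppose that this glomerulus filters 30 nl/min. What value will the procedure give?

Let's first ask whether the tracer disturbs what we are timing. Dextrans can provoke reactions in rats, but we give only 0.3 mg of a small one in 30 µl, and pressure is steady. It filters freely and adds negligible osmotic load. Fluorescein dims as the lumen acidifies, and a little dextran is endocytosed, but these mainly lower the second peak without moving it. Bleaching should also be minor, since fresh fluid keeps crossing the line.

Next we look at the tubule wall, which our calculation treats as an inert pipe. Volume divided by delay equals filtration rate only if all the filtrate travels the whole distance. The proximal tubule reabsorbs water, however, and by its last surface loop roughly 40–50% has normally gone. The dextran stays in the lumen and slows with the remaining fluid. Each short segment contributes a delay equal to its volume divided by the local flow, so we obtain a volume-weighted harmonic mean of flow. Over a very short distance that would be close to filtration rate, but over 5 mm it cannot be.

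Suppose we let flow fall linearly from 30 to 15 nl/min. We then get (30 − 15)/ln(30/15), or about 22 nl/min. With 40% reabsorbed, we get about 23.5. For a lumen roughly 20 µm across, the volume is about 1.6 nl and the delay a little over 4 s, against about 3.1 s without reabsorption. That fits within the recording and is easily resolved, and averaging three boluses simply repeats the same bias.

So we should expect roughly 22–23 nl/min, about a quarter below the true 30. To measure filtration, we should put both crossings within the first few hundred micrometres of tubule, where little water has been lost, or measure flow at several distances and extrapolate back to the glomerulus.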